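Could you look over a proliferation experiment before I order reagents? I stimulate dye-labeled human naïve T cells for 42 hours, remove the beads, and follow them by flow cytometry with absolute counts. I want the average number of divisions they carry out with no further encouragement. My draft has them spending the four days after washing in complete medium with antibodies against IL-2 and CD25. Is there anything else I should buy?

Buy recombinant human IL-2, and put it in with the antibodies. Your draft controls the cytokine the cells make, but starves them, so the late samples that define your answer will contain few live cells.

Make the main medium with 5 µg/mL MQ1-17H12, 1 µg/mL basiliximab and 31.6 U/mL IL-2. This is more IL-2 than the antibodies can neutralize, yet under CD25 blockade it improves survival and leaves division essentially unchanged. Keep your original medium as a control, and include plain medium to see what endogenous IL-2 does.

Count at washout and then daily. Divide the live count in each generation i by 2^i to get its cohort number, C_i. The sum, relative to washout, tracks survival. Mean division number is Σ(i × C_i)/ΣC_i, and its highest value in the supplemented wells is your estimate.

These doses rest on one laboratory's experience, so run a pilot. Supplementation should raise late cohort totals without changing mean division wherever the antibody control remains countable. Use less IL-2 if the mean goes up.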